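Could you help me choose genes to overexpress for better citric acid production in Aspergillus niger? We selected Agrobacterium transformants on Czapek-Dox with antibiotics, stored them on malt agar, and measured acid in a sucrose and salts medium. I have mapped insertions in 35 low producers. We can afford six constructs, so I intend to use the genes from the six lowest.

Check nutrition before ordering, because your lowest producers may simply be starving. Auxotrophs can survive Czapek-Dox selection, possibly fed by bacteria or untransformed hyphae, and an acid screen would push them to the top of your ranking.

Obtain bacteria-free single-spore isolates on rich medium. Spot equal numbers of washed spores, with strains kept apart, on rich, antibiotic-free Czapek-Dox and production media, including the parent. Give poor growers amino acids, vitamins and nucleobases, pooled and then singly. Set aside strains whose growth and acid both recover. Choose among low producers with normal biomass, and confirm by complementation.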